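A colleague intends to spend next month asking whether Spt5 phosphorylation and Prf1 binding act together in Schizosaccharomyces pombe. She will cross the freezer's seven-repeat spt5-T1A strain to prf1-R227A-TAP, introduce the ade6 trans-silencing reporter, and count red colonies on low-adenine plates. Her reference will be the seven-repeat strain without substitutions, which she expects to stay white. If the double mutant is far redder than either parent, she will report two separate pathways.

The cross needs a different spt5 parent. Native Spt5 has eighteen repeats, and cutting them to seven is a functional mutation, so her double mutant would really be a triple. She can expect roughly three quarters of its colonies to be silenced, but that synergy disappears at eighteen repeats, where the double resembles the singles. Her white reference offers no protection, because shortening alone looks normal in this reporter.

She should have an eighteen-repeat array synthesized with T1A in every repeat and install it at the endogenous locus. Wild type, both singles and the double should be plated together, along with wild-type Prf1-TAP on each array allele, since the tag can mimic the partner mutation. About 1,000 cells per genotype in each of three or four replicates is suitable.

With single-mutant frequencies a and b and negligible background, she can compare the double with a + b − ab for independence and max(a, b) for epistasis, reporting uncertainty because low frequencies may not separate them. My recommendation is to postpone the cross and order the full-length allele.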